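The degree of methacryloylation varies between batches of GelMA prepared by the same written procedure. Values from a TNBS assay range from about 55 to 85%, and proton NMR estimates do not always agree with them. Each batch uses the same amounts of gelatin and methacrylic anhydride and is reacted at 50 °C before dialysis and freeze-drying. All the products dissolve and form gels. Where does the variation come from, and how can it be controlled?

The likeliest cause is pH drift. The reaction releases methacrylic acid, which protonates the amines and stalls substitution. Use 0.25 M carbonate-bicarbonate buffer, add the anhydride in portions, and readjust to pH 9 after each. This is more efficient, so start near 0.1 mL per gram of gelatin and reduce it for lower substitution.

Next come mixing and reagents. The anhydride forms droplets and hydrolyzes, so standardize the vessel, stirring and addition rate, keep the bottle dry, and reserve one gelatin lot.

Some scatter is analytical. TNBS measures remaining amines, while NMR vinyl signals also include modified hydroxyls and residual methacrylic acid. Compare TNBS with loss of the lysine signal instead, referencing both to the parent gelatin.

First, rerun old batches together in triplicate. If the spread collapses, the assay was responsible.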